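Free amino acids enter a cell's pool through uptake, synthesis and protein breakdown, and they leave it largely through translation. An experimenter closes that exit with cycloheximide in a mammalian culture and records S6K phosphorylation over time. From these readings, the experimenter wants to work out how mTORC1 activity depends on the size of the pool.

Write the signal as S(A, N), where A represents amino acids and N represents NPRL2, part of the inhibitory GATOR1 complex. For small changes, ΔS ≈ aΔA − bΔN, and we want a.

NPRL2 obeys dN/dt = synthesis − kN. Cycloheximide sets synthesis to zero, giving N/N₀ = 2^(−t/h), where h = 0.693/k. With h near 15 minutes, over a third is lost within 10 minutes. Because ΔN is negative, ΔS/ΔA overstates a whenever b is positive.

We cannot subtract this error, since b is unknown and that half-life describes overexpressed, tagged protein. We must therefore change A while translation continues. Remove amino acids for 50 minutes, then restore normal levels, including glutamine, with a warm, neutral solution. Keep glucose and any dialyzed serum unchanged. After 10 minutes, measure phospho-T389/total S6K against mock-treated starved cells.

If the block is unavoidable, measure A, S and endogenous N at 0, 5, 10, 15 and 30 minutes. The slope of ln N is −k. Unless A and S rise before N falls, ΔS represents only a response to translation inhibition.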